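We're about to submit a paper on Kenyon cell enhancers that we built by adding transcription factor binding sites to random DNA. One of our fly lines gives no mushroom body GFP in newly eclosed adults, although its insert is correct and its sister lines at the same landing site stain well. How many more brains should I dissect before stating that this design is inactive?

A reporter can only reveal Kenyon cell activity if the fly still has Kenyon cells. Neither your controls nor more GFP-only brains exclude their loss or altered identity in this line.

Dissect about ten, plus age-matched brains from a positive sister, and stain with rabbit anti-GFP and mouse anti-Dachshund. Scan the whole Kenyon cell clusters in both channels. If Dachshund is normal there without GFP, report no detectable activity at this age. If it has vanished there but persists elsewhere, report the design as inconclusive, with possible cell loss. If it is absent everywhere, restain.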